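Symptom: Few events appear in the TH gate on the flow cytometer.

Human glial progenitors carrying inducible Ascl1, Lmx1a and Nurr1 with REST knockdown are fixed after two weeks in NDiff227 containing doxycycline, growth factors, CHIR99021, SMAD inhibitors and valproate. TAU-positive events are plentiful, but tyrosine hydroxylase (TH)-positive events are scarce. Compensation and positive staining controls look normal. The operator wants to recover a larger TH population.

These glial cells are being fed a recipe also used for fibroblasts. It supports TAU expression but yields few TH neurons from glia, so regating will not help. CHIR99021 benefits fibroblasts and hinders these progenitors.

Restart with fresh cells. From day 3, use Neurobasal plus B27, retaining growth factors and 2 µg/mL doxycycline. Drop CHIR99021, the SMAD inhibitors and valproate entirely. A gain near tenfold is plausible, though replication is sparse, so run the old medium alongside with identical gates and confirm by staining undissociated wells.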